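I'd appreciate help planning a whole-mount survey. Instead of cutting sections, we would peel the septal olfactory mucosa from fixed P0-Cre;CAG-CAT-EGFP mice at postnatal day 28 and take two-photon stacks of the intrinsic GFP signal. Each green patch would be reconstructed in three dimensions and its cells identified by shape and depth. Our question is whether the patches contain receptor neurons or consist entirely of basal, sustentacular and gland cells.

The most useful change is a second reporter. In P0-Cre mice of this age, native CAG-CAT-EGFP fluorescence leaves out receptor neurons that ROSA26-lacZ with amplified staining brings into view. Expect the same risk in your stacks. Dim GFP after processing is one candidate cause and promoter silencing is another. With neither demonstrated, you cannot count on different optics or skipping decalcification to solve it.

1. Mate your driver to ROSA26-lacZ and harvest on day 28, keeping Cre-negative littermates from both crosses.

2. Section the septal region you intend to reconstruct. Immunostain for β-galactosidase using tyramide, and identify neurons with OMP.

3. Define background from littermates treated in exactly the same way. Count double-positive cell bodies over many patches, as a few fields could miss sparse neurons. Treat the total as a minimum.

4. Test your GFP material too, because laboratories do not all see the same pattern. Reserve mucosa from several mice and the controls, and alternate sections between native imaging and tyramide-amplified anti-GFP, with OMP on both.

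5. If both preparations show labelled neurons about equally often, native imaging will do. If the antibody shows clearly more, use it. Some silencing could persist in either case. If neither shows any, turn to the lacZ tissue, since this comparison cannot tell absent cells from silent or unrecombined reporters.

6. As a precaution before any negative claim, recombine the reporter in the germline and see whether nearly all receptor neurons are visible on day 28 with your imaging. This establishes expression only. Should you later induce patches with CreER, or use a late driver, test recombination at that age and continue the ROSA26 comparison.

7. Describe labelled cells as having a Cre history, without inferring neural crest descent from that alone.

Use the two-photon stacks for the shapes of the visible patches, and decide whether the lineage includes neurons from the stained ROSA26 series.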